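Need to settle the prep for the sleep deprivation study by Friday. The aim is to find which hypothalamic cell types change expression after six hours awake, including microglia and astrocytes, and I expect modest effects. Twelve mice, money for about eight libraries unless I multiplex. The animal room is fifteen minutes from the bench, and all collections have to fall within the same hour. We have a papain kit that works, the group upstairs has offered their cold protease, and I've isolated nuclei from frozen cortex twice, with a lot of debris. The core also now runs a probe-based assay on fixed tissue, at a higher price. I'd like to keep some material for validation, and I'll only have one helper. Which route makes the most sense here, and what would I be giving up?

I'd snap-freeze the tissue and use the core's probe assay, multiplexing all twelve mice with individual barcodes. Freezing preserves the sleep state, and modest effects need six animals per group. Multiplexing may offset the price, so get a quote before Friday.

Collect beside the animal room, alternating groups and keeping controls undisturbed. With five minutes per mouse, have one person remove brains while the other dissects and freezes on dry ice. Rehearse first. Split at the midline, storing half at −80 °C for the assay and half in OCT for RNAscope. Later, fix and dissociate in balanced batches, aim for 8,000 to 10,000 cells each, and analyse by pseudobulk per mouse. Confirm yield and glial recovery on a spare half hypothalamus beforehand.

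You give up genes outside the panel, transgenes without custom probes, and isoform or variant information. Microglia may also number only a few hundred per mouse.

If cost or recovery rules it out, use hashtagged nuclei from frozen tissue, with an iodixanol cushion or DAPI sort to clear your debris. Nuclei represent neurons well but detect some microglial activation genes poorly. I'd skip both live digests here, since papain induces the immediate early genes you're measuring. Cold protease reduces that response but may still induce stress genes, and it leaves two people handling twelve fresh preps.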